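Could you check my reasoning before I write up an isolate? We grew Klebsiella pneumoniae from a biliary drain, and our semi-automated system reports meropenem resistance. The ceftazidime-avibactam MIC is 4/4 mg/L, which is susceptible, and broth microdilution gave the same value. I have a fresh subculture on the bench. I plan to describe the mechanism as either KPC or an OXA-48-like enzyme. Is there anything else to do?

Keep metallo-β-lactamases (MBLs) on your list as less likely, but not excluded. Although avibactam cannot inhibit them, they need zinc, and standard media apparently supply too little for some producers to show resistance. Both your methods share that weakness.

Test the subculture for NDM, VIM and IMP by PCR or lateral flow before ceftazidime-avibactam is started. If it is positive, tell the clinicians that the susceptible result is unreliable. Then check activity with the EDTA-modified carbapenem inactivation method before blaming zinc, because a broken gene could also explain a susceptible carrier.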